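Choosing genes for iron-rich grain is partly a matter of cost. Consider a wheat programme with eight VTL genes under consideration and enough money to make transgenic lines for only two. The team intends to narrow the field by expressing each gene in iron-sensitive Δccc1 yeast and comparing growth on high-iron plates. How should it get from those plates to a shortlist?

A gene discarded at the yeast stage never reaches the glasshouse, so the shortlist depends first on the yeast background. Screen in DY150 Δccc1. The Medicago truncatula proteins VTL4 and VTL8 partially rescue this W303 derivative but do not rescue BY4741 Δccc1. Wheat VTLs need not all behave likewise, but a screen confined to BY4741 risks throwing away useful genes.

Clone the eight into pYES2, and spot fivefold dilutions of the transformants on synthetic galactose agar lacking uracil, both unsupplemented and with 5 mM FeSO4. Run wild type, the empty-vector mutant and Arabidopsis VIT1 beside them. Add VTL4 or VTL8 if possible, because a plate that responds to VIT1 may still miss a VTL.

Keep every gene that consistently outgrows empty vector on iron, however far it falls short of wild type. Where one fails beside a working Medicago control, check its expression and localisation. Eliminate nothing on a BY4741 negative until it has been retested in DY150. Then choose two from among the rescuing genes, using what is known of their roles in the plant.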